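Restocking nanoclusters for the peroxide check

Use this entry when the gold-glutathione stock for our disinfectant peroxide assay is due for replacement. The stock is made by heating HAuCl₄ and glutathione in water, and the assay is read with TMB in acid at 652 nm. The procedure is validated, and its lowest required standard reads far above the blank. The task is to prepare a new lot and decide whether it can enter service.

1. Confirm that the lot is for the existing peroxide check. When a TMB assay is short of sensitivity, these clusters should be grown at pH 10, which gives roughly 30 times the activity obtained at the unadjusted pH of about 2. This assay is validated and has signal to spare, so changing would bring revalidation work for no useful gain.
2. Mix and heat the reagents exactly as the validated procedure specifies, without adding base. The catalyst dose and development time were set for that product.
3. Carry out the normal buffer exchanges and final filtration. These remove leftover reagents and large aggregates.
4. Measure the gold concentration and dilute to the usual working strength, because recovery varies between lots.
5. Run blanks, standards and controls with the old and new lots side by side. Use the normal acidic buffer, since the clusters lose activity at neutral pH.
6. Compare the results with the existing acceptance limits, which test the performance we actually need. If the new lot passes, put it into service.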